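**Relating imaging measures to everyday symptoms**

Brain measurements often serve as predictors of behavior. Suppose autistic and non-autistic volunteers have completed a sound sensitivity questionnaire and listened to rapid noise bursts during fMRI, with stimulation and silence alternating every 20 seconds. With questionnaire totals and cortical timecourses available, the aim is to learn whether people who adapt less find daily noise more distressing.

Analysts ordinarily correlate symptoms with the peak-to-plateau drop, but that drop also contains the piled-up undershoots of successive bursts. A correlation could arise even if everyone adapted identically.

Instead, calculate mean percent change from pre-block baseline over seconds 4–6 (transient), 12–20 (sustained), and 26–30 (offset, where undershoot becomes visible). Fit `sustained ~ symptoms + group + transient + offset`, and check the association among volunteers with comparable offsets. An association that vanishes cannot be credited specifically to adaptation, although controlling for offset may also hide a real relationship sharing its cause.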